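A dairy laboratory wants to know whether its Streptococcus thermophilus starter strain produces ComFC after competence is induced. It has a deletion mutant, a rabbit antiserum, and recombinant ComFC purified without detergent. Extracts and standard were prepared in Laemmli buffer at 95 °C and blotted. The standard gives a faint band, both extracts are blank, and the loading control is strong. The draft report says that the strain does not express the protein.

That conclusion treats an empty lane as an empty cell, although sample preparation may have removed the signal. The necessary control follows from how a band forms.

Within the linear range, the signal above background is roughly S = A × f × k. Here A is the amount of target in the aliquot, f is the fraction remaining detectable after preparation, and k describes transfer and antibody sensitivity. A blank lane can result from a small value of any factor.

Boiling can push f low enough to hide a band, even for a small, globular, membrane-associated protein that is soluble without detergent. The loading control has its own f and says nothing about this. The boiled standard cannot separate a low f from a low k either.

Two equal aliquots of one extract on one blot, however, share A and k. It follows that S(boiled) / S(unheated) = f(boiled) / f(unheated), which isolates the effect of heat.

1. Sonicate induced wild-type and deletion cells on ice with protease inhibitors, because heat will no longer help with lysis or protease inactivation.
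2. Add reducing Laemmli buffer, then divide each extract to hold A constant.
3. Incubate one aliquot at room temperature for 10–15 minutes and the other at 95 °C for 5 minutes. Do likewise with the standard.
4. Run equal amounts promptly on a single gel and probe them together to hold k constant.
5. Identify the band missing from the mutant. Position alone is unreliable for unheated protein.
6. Adopt the treatment with the stronger specific signal, retaining boiling if they tie. A band confined to unheated wild type overturns the draft report.
7. If both are blank, probe an unboiled membrane fraction and spike standard into unboiled extract to measure sensitivity. If no native band emerges, report "not detected" with that limit.

Support for this heat effect is sparse and its mechanism is unsettled, so the paired lanes must decide for this strain.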